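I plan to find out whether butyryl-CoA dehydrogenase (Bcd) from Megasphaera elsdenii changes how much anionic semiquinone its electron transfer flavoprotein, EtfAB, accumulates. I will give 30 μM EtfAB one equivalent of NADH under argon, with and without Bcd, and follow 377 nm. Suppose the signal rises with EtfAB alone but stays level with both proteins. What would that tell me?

My second cuvette contains a partner with its own flavins. With the Acidaminococcus fermentans pair, Bcd raises radical yield while 377 nm barely moves, probably partly because binding weakens the radical's absorbance. My pair might do likewise, so a fit to free-protein spectra could undercount. I'll preform semiquinone with dithionite, add Bcd and compare the spectrum with the sum of the separate ones. A mismatch, or the level trace itself, calls for electron paramagnetic resonance (EPR). I'll count radicals against semiquinone standards in replicate frozen endpoints, with and without Bcd, before claiming any suppression.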